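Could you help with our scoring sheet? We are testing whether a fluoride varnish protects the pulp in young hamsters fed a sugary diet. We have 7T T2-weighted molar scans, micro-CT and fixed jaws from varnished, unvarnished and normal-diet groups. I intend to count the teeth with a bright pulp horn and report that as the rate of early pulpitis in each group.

Look at your sound, normal-diet teeth first. In young rats, healthy horns are nearly always bright, so your count could hide real protection. Hamsters may differ, which makes this check essential.

Map normal brightness at matching ages, stage lesions by micro-CT, and inspect adjacent slices. Treat horn-only brightness as indistinguishable from normal. Score wider coronal brightness as suspected spreading inflammation, even with an unchanged peak, and a dark zone at an exposure as suspected severe inflammation. Verify those scores against held-out sound teeth and sections, and take your early pulpitis rate from histology.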